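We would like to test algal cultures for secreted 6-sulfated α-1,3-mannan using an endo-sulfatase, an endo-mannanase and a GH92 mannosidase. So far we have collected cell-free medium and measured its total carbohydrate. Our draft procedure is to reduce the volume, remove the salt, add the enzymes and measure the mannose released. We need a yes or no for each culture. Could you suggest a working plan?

Enrich the mannan by anion exchange before adding any enzyme. Volume reduction and desalting leave it mixed with other polymers, and in that state exudate can abolish digestion, making a producer look empty.

Begin with roughly 200 mL of medium. Try washing at 1.35 M NaCl and eluting at 2.5 M, followed by desalting. With unfamiliar strains or resins, acid-hydrolyze portions of successive salt steps to find the mannose. For a yes-or-no answer, even a broad 0.5–5 M fraction can suffice.

Use the enzymes at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts, and subtract a no-enzyme control. Change your readout as well. Little free mannose forms unless an exo-acting sulfatase removes the sulfate from mannose-6-sulfate, so either include that enzyme or use PAHBAH.

The interference is not well characterized, so challenge every negative with pure mannan, spiked into both the purified fraction and buffer. Comparable increases justify "not detected." A suppressed increase, or a negative from unpurified medium, means "inconclusive" and a retest.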